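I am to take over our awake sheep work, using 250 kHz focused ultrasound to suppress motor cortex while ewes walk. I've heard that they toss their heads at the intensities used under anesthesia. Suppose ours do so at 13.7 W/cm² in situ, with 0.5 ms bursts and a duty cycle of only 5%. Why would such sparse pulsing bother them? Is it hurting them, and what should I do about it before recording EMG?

The behavior itself is to be expected. Most awake, unrestrained ewes shake their heads or move suddenly at this setting, even after getting used to mock headgear. Why they do it is unsettled. They may feel something in the scalp, or they may hear the pulsing and startle. Predicted heating of brain and skull is negligible. I can't read pain into a head shake, and I can't use the normal brain histology after tolerated doses to clear the scalp. Even the link with intensity is tentative, since it comes from informal watching without sham controls.

Fortunately, the practical remedy works without an explanation. This is what I'll do.

First, I'll convert free-water pulse-average intensity to an in situ estimate by multiplying by 0.256. Our 13.7 W/cm² corresponds to about 54 W/cm² in water.

Second, I'll give each acclimated ewe about ten seconds of the suppressive pulsing. If she reacts, I'll lower the output and repeat until she doesn't. I expect most to finish around 5 W/cm² in situ, and the odd one much lower, so that number is only for planning. If we add excitatory pulsing, it gets its own test of five 200 ms sonications.

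Third, I'll confirm suppression at her dose. A minute of sonication at tolerated levels reduces contralateral gastrocnemius EMG by about 5%, with recovery inside two minutes and no change in step count. I'll record both legs in 30-second segments and randomize on-target, off-target and no-ultrasound sessions.

Should we ever need more intensity, I'll video short, randomized sham, tolerated and original exposures within our approved welfare limits and have them scored blind. That would show whether the reactions follow dose, reflect handling or fade with exposure, and a ewe that stayed calm at the original level could keep it. For now, I'll test every ewe and record at the level she accepts.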